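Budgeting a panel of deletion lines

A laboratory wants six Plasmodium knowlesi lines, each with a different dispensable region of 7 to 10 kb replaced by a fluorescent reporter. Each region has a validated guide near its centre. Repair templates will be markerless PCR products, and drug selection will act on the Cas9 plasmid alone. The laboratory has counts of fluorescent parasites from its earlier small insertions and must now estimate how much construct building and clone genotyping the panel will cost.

Among P. knowlesi parasites that survive selection, the edited fraction declines only gradually as the homology arms move away from the cut, and longer arms restore much of the loss. The likely reason is that, without canonical end joining, cut parasites that fail to use the donor generally die. Budgeting for paired guides or hundreds of clones therefore wastes money.

Small insertions are also a poor model, because arms of 400 and 800 bp perform similarly beside a cut. At 5 kb, expect around 15% editing with the former and around half with the latter.

Specify one guide per region and arms of at least 800 bp, each within 5 kb of the cut. For an edited fraction p, a 95% chance of one correct clone requires ln(0.05)/ln(1 − p) clones. This is five at one half, so 8 to 12 per line provides spares. The budget is thus six guide plasmids and 48 to 72 clones, each checked for both junctions and loss of the region.

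The supporting evidence is narrow, so measure p in each recovered culture before cloning.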